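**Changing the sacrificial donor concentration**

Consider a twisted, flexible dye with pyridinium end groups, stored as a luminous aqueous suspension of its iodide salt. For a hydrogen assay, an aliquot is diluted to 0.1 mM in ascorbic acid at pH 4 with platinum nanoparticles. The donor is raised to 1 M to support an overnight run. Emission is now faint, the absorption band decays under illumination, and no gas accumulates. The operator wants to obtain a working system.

Such observations arise when the donor dissolves the photocatalyst. Abundant ascorbate probably takes the place of the original counterion, releasing molecules that dissipate excitation through motion and bleach readily. High ionic strength offers no assurance against this, because assembly depends on specific pairing with anions such as iodide or hexafluorophosphate.

1. Add increasing amounts of sodium iodide to dye in the full-strength donor. Select a concentration where fluorescence quantum yield has levelled off and microscopy shows particles. Repeat whenever the medium changes.
2. For a first attempt, combine dye and donor with 3 nm platinum at about 8 µM metal, then introduce 1 M sodium iodide at 25 µL per final millilitre. Fear of poisoning is no reason to omit it.
3. Use the rapidly formed suspension unheated. Annealed crystals may deliver only a tenth as much hydrogen.
4. Flush with nitrogen and stir at 100 mW/cm² of white light.
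5. Include a water-for-salt control, and filter a reacted sample to check that activity stays with the solid.

These quantities derive from one dye family and need local confirmation.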